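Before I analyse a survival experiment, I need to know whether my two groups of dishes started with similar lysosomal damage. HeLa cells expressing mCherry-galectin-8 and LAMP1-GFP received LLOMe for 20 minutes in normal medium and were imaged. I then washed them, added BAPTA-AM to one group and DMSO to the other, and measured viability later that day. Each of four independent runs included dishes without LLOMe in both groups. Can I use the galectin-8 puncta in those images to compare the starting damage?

Yes, the ordinary puncta count answers this question. Galectin-8 becomes unreliable when Ca²⁺ is buffered while the protein is being recruited, because BAPTA-AM can then suppress the signal without preventing injury. In that case you would compare damage with galectin-3. You took your images before adding the chelator, so both groups recruited the reporter under identical conditions.

1. Hide the group labels and outline individual cells. Apply the same rules to every dish when excluding cells that are out of focus or cut off by the image edge.
2. Keep cells within a common range of reporter expression. Very bright cells can contain aggregates, and very dim cells can have puncta that escape detection.
3. Choose spot size and intensity thresholds from a few injured and uninjured fields. Hold those settings constant across both groups within each run.
4. Count galectin-8-positive lysosomes per cell, using LAMP1 to identify the compartments. If lysosome numbers differ between dishes, use the positive fraction instead.
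5. For each group and run, subtract the mean count without LLOMe from the mean count with LLOMe. This gives the damage signal attributable to the injury.
6. Calculate the difference between the two groups within each run, and report the mean difference with its confidence interval. Your sample size is four runs, however many cells you scored.
7. Judge that interval against the size of imbalance that would matter for survival. A nonsignificant test alone does not show that the groups were alike. Also check that the counts are below saturation, where unequal injuries could look the same.

If the groups agree closely, state that they had comparable galectin-8-positive damage before treatment and proceed to the viability analysis. If they differ, treat that as a starting imbalance and look at cell density, dosing order and imaging delays. These images need no additional damage marker.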